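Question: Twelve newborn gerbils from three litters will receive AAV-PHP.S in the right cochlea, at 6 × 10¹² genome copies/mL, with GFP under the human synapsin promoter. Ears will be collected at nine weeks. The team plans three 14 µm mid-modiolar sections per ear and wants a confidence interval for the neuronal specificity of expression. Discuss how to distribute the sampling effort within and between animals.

Model answer: The design samples the intended population well and its neighbours hardly at all, leaving specificity to rest on the marker's reputation. Such reputations come from incomplete surveys, and unexamined cell types may prove positive. Calcein, regarded as a bone stain, also colours dead skin cells on the zebrafish jaw, making mineral seem more abundant than it is.

The neglected neighbours here are inner hair cells. A thin mid-modiolar section crosses their row, catching only a few per turn among many neurons. An occasional green one is easily dismissed, and the team could confidently report expression as essentially neuronal.

In fact, the synapsin promoter does not keep this vector's expression within neurons, and most inner hair cells can be labelled in gerbils injected at this age. Effort should therefore go first into better sampling within each ear. Cut 220 µm vibratome sections perpendicular to the modiolus, retaining one per turn with a hair cell row and the neurons supplying it. Stain for GFP, calretinin and parvalbumin. Count total and positive hair cells per 100 µm of row, and neurons per ganglion volume. Then calculate a separate interval for each type's labelled fraction, with animals as the replicates.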